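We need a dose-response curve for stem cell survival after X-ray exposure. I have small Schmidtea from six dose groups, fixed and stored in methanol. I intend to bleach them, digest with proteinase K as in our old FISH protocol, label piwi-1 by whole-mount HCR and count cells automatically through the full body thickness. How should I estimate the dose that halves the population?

Your curve depends on detecting buried survivors, and digestion improves penetration while leaving cells dim. Replace it with DEEP-Clear S1, applied after bleaching for 30 minutes at 37°C, which improves both. Extra proteinase K adds nothing. Wash probes out at room temperature for roughly triple the signal of 37°C washes, and mount in ProLong Glass, since Scale S4 destroys HCR fluorescence.

Brightness does not prove counting accuracy, so hand-count deep planes and check specificity in stem-cell-depleted worms. Then fit cell density against dose and read off where it reaches half the unirradiated value.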